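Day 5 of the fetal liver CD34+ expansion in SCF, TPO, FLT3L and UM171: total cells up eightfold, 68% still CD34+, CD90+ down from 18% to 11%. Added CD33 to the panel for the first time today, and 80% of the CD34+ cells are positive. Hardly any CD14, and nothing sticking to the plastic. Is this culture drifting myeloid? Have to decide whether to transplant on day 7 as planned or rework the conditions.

Probably not, and I'd transplant on day 7 as planned. CD33 is normally expressed on human fetal liver stem and progenitor cells, including those that engraft, and is commonly high in cytokine culture. Without an earlier measurement, you can't say it has risen.

Your other numbers are reassuring. Even with the percentage falling, CD90+ cells have increased roughly three- to fivefold, depending on the parent gate, and there's little sign of monocytic maturation.

Keep the density below about a million cells per mL and feed with fresh cytokines and UM171. On day 7, add CD45RA and EPCR if available, and record the CD34+CD90+CD45RA-negative EPCR+ dose per recipient. I'd only rework conditions if that population is scarce or CD14 or CD15 climbs sharply. Next time, stain CD33 on day 0 too.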